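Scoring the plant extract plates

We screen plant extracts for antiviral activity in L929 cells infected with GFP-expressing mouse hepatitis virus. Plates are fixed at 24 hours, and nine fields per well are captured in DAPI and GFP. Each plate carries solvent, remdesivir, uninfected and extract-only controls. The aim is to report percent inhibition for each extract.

1. Segment nuclei without rejecting large clumps, which may be fused cells.
2. Measure GFP area above the uninfected background to capture fluorescent infection.
3. **Detect syncytia from DAPI alone by merging adjacent nuclei and filtering by cluster size.** By 24 hours, some dying syncytia have lost GFP but remain attached, so green-only scoring calls them uninfected and can hide inhibition.
4. Validate the cutoffs against hand-marked syncytia, including dark ones. Equally dense uninfected and extract-only wells should yield almost none, which excludes crowding and extract-induced clumping.
5. Report nuclei, GFP area, syncytium count and cluster area per imaged area, because merging can lower counts.
6. For each infection measure, calculate 100 × (solvent − extract) / (solvent − uninfected). Use same-plate means to allow for plate variation.
7. Accept extracts that, like remdesivir, reduce GFP and syncytia while preserving nuclei, since quenching and toxicity also dim wells.
8. Record the share of dark syncytia per condition, because the size of the bias is unknown. Fix earlier next time if cells have detached, as clustering cannot recover them.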